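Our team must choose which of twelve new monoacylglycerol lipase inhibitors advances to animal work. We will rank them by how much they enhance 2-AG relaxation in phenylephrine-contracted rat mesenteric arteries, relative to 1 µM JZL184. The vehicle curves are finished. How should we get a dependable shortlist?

Your ranking could reward compounds that simply relax arteries. Even JZL184 reportedly does this above 300 nM, so change your reference to 300 nM for 40 minutes, which gives its covalent inhibition time to develop.

That cutoff is approximate, and each candidate will have its own. Test every compound, including the reference, alone against vehicle in contracted segments over a full assay period. Dilute any that reduces tone, since adding phenylephrine merely masks the interference. Rank enhancement only at concentrations that pass, and verify enzyme inhibition before rejecting apparently inactive candidates.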